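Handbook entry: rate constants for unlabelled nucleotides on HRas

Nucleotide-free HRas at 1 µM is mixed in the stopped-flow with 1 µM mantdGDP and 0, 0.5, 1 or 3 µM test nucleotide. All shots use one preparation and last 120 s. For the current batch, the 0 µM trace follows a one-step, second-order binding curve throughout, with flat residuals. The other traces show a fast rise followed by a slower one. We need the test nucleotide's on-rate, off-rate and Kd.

1. Read the 0 µM trace first. If some protein converts slowly from a non-binding state, an extra rise appears there, and the model needs that conversion to avoid mistaking it for competitor release. This batch follows one-step binding for the full 120 s, so add nothing.
2. Fit all traces together with the usual two reversible binding reactions, because the slow phase here reflects probe replacing test nucleotide. Fix the probe's off-rate near 10⁻⁴ s⁻¹, since these shots cannot determine it.
3. Report the test nucleotide's kon, koff and Kd = koff/kon.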